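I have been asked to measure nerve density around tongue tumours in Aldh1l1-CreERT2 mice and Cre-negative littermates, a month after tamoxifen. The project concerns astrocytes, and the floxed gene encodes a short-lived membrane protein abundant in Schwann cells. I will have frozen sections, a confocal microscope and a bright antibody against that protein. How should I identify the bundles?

The bright antibody is tempting, but using it means trusting a cell-type label in an organ where it wasn't defined. Unsurveyed lineages often share such labels. I remember that CD4, absent from mouse B cells, is on many rat spleen B cells, which get mistaken for T cells.

My unexpected carriers are Schwann cells. If they lose the protein, I will miss dim bundles and report false denervation.

Aldh1l1 is detected in S100-positive Schwann cells of tumour-bearing tongue, and this driver can significantly lower a floxed protein in tongue nerves. I will therefore outline bundles with an independent marker, such as neurofilament. I will also co-stain for Aldh1l1 and S100 and measure the protein within nerve glia, one average per mouse, expecting a drop relative to the littermates.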